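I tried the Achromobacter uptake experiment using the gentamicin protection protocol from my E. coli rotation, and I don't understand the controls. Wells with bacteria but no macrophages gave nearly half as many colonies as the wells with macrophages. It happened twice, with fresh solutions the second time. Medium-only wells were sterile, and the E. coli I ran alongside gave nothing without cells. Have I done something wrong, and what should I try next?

Your technique looks fine. Achromobacter is usually intrinsically resistant to gentamicin, largely through efflux, so extracellular bacteria are probably surviving and sticking to the plastic. Your E. coli control shows that the drug works, and the sterile medium argues against contamination. Don't subtract the background to rescue these runs, because survivors also stick to the outside of macrophages.

Here is what I'd do next.

1. Find a drug that kills your isolate. Get MICs for meropenem, piperacillin-tazobactam and ceftazidime, with gentamicin for comparison. Meropenem is my first bet, while amikacin and tobramycin will probably share gentamicin's problem.

2. Test killing under assay conditions. Expose your full inoculum in culture medium to the best candidate, for example meropenem at 50 and 100 µg/mL, for one, two and three hours. Wash before plating to avoid carryover. Aim for at least 99.9% killing, which a low MIC doesn't guarantee because these drugs can act slowly.

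3. Repeat the wells without macrophages. If the drug works in suspension but these still give colonies, attached bacteria are probably tolerating it. Use a well dispersed log-phase inoculum at an MOI around 10, limit uptake to 30 to 60 minutes, and wash three times before and after treatment. I'd want background below a few percent of the macrophage counts.

4. Check that you are measuring uptake. Cytochalasin D at about 5 µM, added 30 minutes beforehand and kept in during infection, should sharply reduce recovery. Check macrophage viability too, and use the shortest effective antibiotic exposure to spare intracellular bacteria.

If nothing kills quickly enough, switch to inside/outside microscopy. Infect with fluorescently labeled, biotinylated bacteria, then stain with streptavidin in a second color without permeabilizing. Only the external bacteria pick up both colors, so you need neither an antibiotic nor an Achromobacter antibody.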